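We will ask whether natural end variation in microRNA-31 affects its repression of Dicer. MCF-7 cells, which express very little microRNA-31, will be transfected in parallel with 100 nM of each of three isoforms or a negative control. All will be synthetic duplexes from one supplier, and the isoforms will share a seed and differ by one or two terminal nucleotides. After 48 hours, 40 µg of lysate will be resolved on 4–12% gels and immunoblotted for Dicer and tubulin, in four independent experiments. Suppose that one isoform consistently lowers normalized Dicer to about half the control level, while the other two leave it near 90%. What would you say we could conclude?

I am looking at a drop to about 50% against about 90%, repeated in four experiments, with little endogenous microRNA-31 to blur the comparison. Could something other than the end variation produce that?

My first thought is that 100 nM duplex can compete for Argonaute or stress cells, changing Dicer indirectly. But the negative control and the other two isoforms carry the same load and come from the same supplier. A general dose effect should affect them similarly, so it is a poor explanation for one isoform standing apart.

Next I wonder about unequal delivery or loading. Nearly identical duplexes should enter cells similarly, and at this dose a modest concentration error is unlikely to turn a 10% reduction into 50%. Loading is more plausible, because terminal nucleotides can alter strand selection, stability and Argonaute binding. Those would still be effects of the ends, although synthetic duplexes need not load exactly as naturally processed ones do. This limits what I can say about mechanism without undoing the observed difference.

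Could the blot create the gap? Dicer is large, around 220 kDa, and tubulin can saturate with 40 µg of lysate. Yet a 4–12% gel suits Dicer, and transfer or loading errors would have to follow the same isoform four times to produce a twofold difference. That seems unlikely, provided the bands are in the linear range.

I would conclude that these microRNA-31 isoforms, despite sharing a seed, differ in their ability to lower Dicer protein in transfected MCF-7 cells: one roughly halves it, while the other two have little effect at 48 hours. That supports a functional role for end variation. It does not yet establish direct targeting or the same effect at natural abundance. For those claims, I would use a Dicer 3′ UTR reporter with a mutated-site control, and a dose series with measurement of Argonaute-loaded guide.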